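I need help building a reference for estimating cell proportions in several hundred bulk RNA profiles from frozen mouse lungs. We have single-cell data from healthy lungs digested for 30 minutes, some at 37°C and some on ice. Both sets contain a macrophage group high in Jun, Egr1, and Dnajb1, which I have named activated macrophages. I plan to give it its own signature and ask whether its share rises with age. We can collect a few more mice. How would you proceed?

First establish whether that group exists before digestion. Otherwise, your model could turn any stress expression in the frozen lungs into a proportion of cells that were never there. Cold digestion cannot settle this, since it lowers transcription while still allowing heat shock and cold-specific responses. The evidence rests on one system and leaves the size of the bias unknown, so I would measure it in lung.

1. Repeat both protocols on several mice with 10 mM 4-thiouridine in the buffers. Shield the tubes from light and keep this high dose to about 30 minutes.
2. Process unlabeled digests alongside them. Use these to estimate background conversions, and adjust the dose if labeling shifts expression.
3. If feasible, label intact mice for an equal period and homogenize their lungs immediately. This protects you from discarding real markers that merely turn over fast, though injection can cause stress too.
4. Fix suspensions in 80% methanol and incubate with 10 mM iodoacetamide overnight at room temperature. For extracted RNA, use 10 mM iodoacetamide, 50% DMSO, and 50 mM sodium phosphate for 15 minutes at 50°C. Quench both with DTT before making libraries.
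5. Tally T-to-C conversions at a minimum base quality of 20. To exclude variants in bulk libraries, ignore positions with more than 25% mismatches or fewer than ten reads.
6. Calculate conversions divided by sequenced reference Ts for every gene. Flag those five or more standard deviations above the across-gene mean. Flagged genes with little conversion in either control were probably induced and should stay out of your signatures.
7. Delete molecules with two or more conversions, regenerate the single-cell matrix, and cluster with your original settings. Repeat at neighboring thresholds. Avoid regressing out a stock stress list, which could erase real activation.

If the group joins the other macrophages, merge them in the reference before estimating proportions and testing age. If it stays distinct, keep it provisionally and confirm its markers in sections of promptly fixed lung. Unlabeled molecules can still be new, and this approach cannot detect stress before labeling, RNA decay, or cell types lost during digestion.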